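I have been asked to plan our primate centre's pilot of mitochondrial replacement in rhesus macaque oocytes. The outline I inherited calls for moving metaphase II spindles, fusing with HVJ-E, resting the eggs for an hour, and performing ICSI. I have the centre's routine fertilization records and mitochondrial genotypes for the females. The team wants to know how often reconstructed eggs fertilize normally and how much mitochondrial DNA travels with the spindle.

A quick reading of low fertilization would blame the foreign cytoplasm when the timetable might be responsible. In mice, aspiration and fusion can activate an egg even with HVJ-E, probably by admitting calcium. During the rest, chromosomes can start separating with no sperm present. A newly fused membrane may also take injection badly.

I therefore want an arm in which sperm goes in first and the exchange follows without a break. I will start from the mouse settings, which may need adapting.

1. I will inject a few intact recipients, avoiding their spindles.
2. I will put them directly into 2.5 µM cytochalasin B for 5–10 minutes. Leftover drug can prevent polar body extrusion, so the dose stays low.
3. I will extract each recipient spindle through a pipette of 15 µm inner diameter.
4. I will collect the donor spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, I will push out and swing off the cytoplasm on each side without tearing the membrane.
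5. I will immediately dip half the karyoplast in HVJ-E for 40–60 seconds, slide it under the zona, and press it against the egg for 3–5 minutes.
6. Once it fuses, I will wash well and culture.

My score will be the fraction of reconstructed eggs showing two pronuclei and a second polar body, judged against ICSI alone. Digital PCR will give carryover as spindle-donor copies over all mitochondrial copies.

I cannot assume a benefit in macaques. The evidence for this order comes from mice, laboratories disagree, and clinical safety is unestablished. I will split each collection between both orders at matched age and stain some transfer-first eggs for tubulin and DNA at the end of their rest. Detecting a gap of roughly twenty percentage points takes about 80 eggs per arm, so a smaller pilot will be provisional.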